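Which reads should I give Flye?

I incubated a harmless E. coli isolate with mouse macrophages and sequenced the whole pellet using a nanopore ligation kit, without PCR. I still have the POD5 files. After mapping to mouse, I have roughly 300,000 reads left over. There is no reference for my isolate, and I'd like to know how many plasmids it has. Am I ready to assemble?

Not yet. Many of those reads may be mouse repeats, which can snarl the graph and masquerade as plasmids. Filter for Dam adenine methylation too, since mice lack it and calling it needs no bacterial reference.

Re-basecall with a 6mA model, retaining MM/ML tags. At each read's Dam sites, treat probabilities over 0.8 as positive and under 0.2 as negative. Give Flye the unmapped reads having three or more calls, at least half positive. Those thresholds are starting guesses, so adjust them until almost none of your mouse-mapped reads would qualify.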